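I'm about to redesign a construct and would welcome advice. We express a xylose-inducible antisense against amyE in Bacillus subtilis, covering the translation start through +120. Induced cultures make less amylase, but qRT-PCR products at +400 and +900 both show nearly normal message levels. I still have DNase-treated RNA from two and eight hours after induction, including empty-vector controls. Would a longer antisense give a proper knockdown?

You may already have one. Both products lie downstream of the pairing site, and that RNA can outlast the site itself. Their agreement cannot show failure.

1. Most importantly, bridge the antisense's endpoint, with a forward primer around +25 and a reverse around +200. This demands continuity through most of the paired region. Keeping the reverse primer beyond +120 excludes the antisense and plasmid.
2. Random-prime RNA from both times, as silencing can weaken. Run the bridging pair, your existing pairs, a reference, and an antisense assay joining transcribed vector sequence to insert.
3. Compute 2^(−ΔΔCt) per product, with ΔΔCt = (target Ct − reference Ct) with xylose minus the same without.
4. Check that the bridging pair is negative on clean plasmid and unmoved by xylose in empty-vector cells. To detect antisense interference, pool equal amounts of induced and uninduced RNA before reverse transcription. The pool should give their linear mean.

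Not every lab sees a difference between positions, so let this comparison decide. A drop confined to the bridging product indicates local knockdown. If everything stays level despite antisense expression, your lower amylase may reflect blocked translation.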